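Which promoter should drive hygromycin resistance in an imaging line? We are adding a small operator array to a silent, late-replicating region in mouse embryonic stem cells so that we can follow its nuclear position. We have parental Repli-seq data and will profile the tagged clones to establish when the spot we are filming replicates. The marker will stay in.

Use human PGK, and confirm the species by sequencing. In these cells, mouse PGK can make a late region replicate earlier, and CAG more so, leaving you filming an altered locus. Human PGK supports selection and rarely moves timing, provided its transcript stays short. Keep that transcript around 2 kb, end it with a polyA signal, and aim it away from long genes. Direct evidence for this ranking is limited to one locus, so check that the timing difference between tagged and untagged homologs matches the parental difference.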